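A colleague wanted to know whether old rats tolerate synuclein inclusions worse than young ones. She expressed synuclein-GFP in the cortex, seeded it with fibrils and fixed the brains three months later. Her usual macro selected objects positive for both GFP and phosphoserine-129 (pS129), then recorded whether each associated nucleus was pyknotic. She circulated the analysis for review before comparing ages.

Redetect inclusions from intense, compact or flame-shaped GFP alone, and record pS129 afterwards. In seeded reporter mice, the few inclusions without pS129 often occupy dying cells, which this macro would reject. Rats may differ, so inspect the rejected objects and confirm them with anti-GFP and ubiquitin staining.

For each rat, report pyknotic hosts over all GFP-defined hosts, split by pS129 status and cell type. Include GFAP and NeuN stains, because long-lived astrocytes may dominate by three months and make either age group look tolerant despite neuronal loss.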